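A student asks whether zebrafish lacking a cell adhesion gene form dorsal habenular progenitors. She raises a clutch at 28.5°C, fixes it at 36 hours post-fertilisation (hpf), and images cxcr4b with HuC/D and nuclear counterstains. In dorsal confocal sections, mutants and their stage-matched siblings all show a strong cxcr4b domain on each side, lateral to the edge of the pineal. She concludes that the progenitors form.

**Question 1. When can paired cxcr4b patches give false reassurance about the habenulae?**

They can do so at around 28 hpf. At that age the pair mostly represents projection neurons within the pineal, and normal habenular expression is absent or confined to a few left-sided cells. A mutant that never makes habenular progenitors can then look just like its siblings.

**Question 2. Could that explain this student's images?**

No. She fixed at 36 hpf, when habenular expression is well established, and her sections place both domains outside the pineal. Her siblings are uniformly positive, as expected at this stage. The straightforward reading of the stain is correct.

**Question 3. How should she finish the analysis?**

She should record each left and right habenula as positive or negative, tally the embryos by genotype, and show representative sections. She can then report that cxcr4b-positive dorsal habenular progenitors form on both sides in the mutant. That claim needs no repeat at another age. Whether the cells later mature and connect normally is a separate question.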